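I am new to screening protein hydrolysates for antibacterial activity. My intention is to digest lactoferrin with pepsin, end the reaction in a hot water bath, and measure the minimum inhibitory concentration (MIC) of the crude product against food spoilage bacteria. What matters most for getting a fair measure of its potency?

Replace the hot bath. Inactivate pepsin by gradually mixing in 1 M NaOH until the pH settles at 8.0, then freeze-dry and assay the entire digest. Heating can cost about twentyfold in potency. Although lactoferricin withstands heat, the mixture may rely on components that do not. Support for that figure is limited, so try both stops on halves of one digest, with final pH and salt matched. A heated MIC at least fourfold higher, repeated across independent digests, suggests real damage. Never reject a heated preparation without retesting it unheated.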